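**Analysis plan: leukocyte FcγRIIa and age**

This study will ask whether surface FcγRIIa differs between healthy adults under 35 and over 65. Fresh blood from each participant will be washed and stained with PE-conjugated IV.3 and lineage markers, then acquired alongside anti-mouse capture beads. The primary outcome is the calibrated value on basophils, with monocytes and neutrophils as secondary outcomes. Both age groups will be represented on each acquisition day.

Most analysts would first convert saturating IV.3 fluorescence straight into FcγRIIa counts. That yields approximately IIa + f × IIb, because IV.3 at saturation also occupies a fraction f of FcγRIIb. The bias should be small for monocytes and neutrophils but could dominate our primary outcome.

Only tubes pre-blocked for FcγRIIb will therefore supply outcome data. Cells held on ice with azide will receive validated Fc block, followed by unlabeled 2B6 N297Q at 10 µg/mL for about 15 minutes. Saturating IV.3 will follow without washing, for about 20 minutes, before a cold wash.

For each run, log bead capacity will be regressed on log fluorescence. Converted fluorescence-minus-one values will be subtracted from converted cell values, and age groups will be compared in antibody-binding sites per cell.

Because findings vary among laboratories, the operator must check the block against paired tubes lacking 2B6. Acceptance requires B cells near background and essentially unchanged monocytes, with residual B-cell staining prompting more 2B6. The paired basophil difference will estimate the bias avoided. Staining with and without Fc block will also be compared.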